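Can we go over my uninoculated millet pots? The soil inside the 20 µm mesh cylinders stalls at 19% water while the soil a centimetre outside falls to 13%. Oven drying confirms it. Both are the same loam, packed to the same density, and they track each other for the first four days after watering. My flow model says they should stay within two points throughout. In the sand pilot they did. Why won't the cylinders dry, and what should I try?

The cylinders are probably losing hydraulic contact at the mesh. With no roots inside, water has to flow out across it, and 20 µm openings drain at roughly 10 to 15 kPa suction, after which they conduct very little. Loam can also shrink away and leave a gap, however well packed. Sand gives up most of its water before that suction and barely shrinks, which fits your pilot.

The other candidate is that your model overestimates the loam's conductivity when dry. To separate the two, dry down some pots and sample the cylinders from centre to edge. Uniformly wet soil with a sharp step at the mesh indicates a contact problem, while a gradual decline indicates slow flow through the soil. Look for gaps as you dig, and check whether 19% corresponds to about that suction on your retention curve.

For poor contact, try working a slurry of silt or silica flour into both faces of the mesh and pack moist soil firmly against it. Mixing in sand will reduce shrinkage. For slow flow, use narrower cylinders or dry the pots more gradually. Try these in a few pots alongside unchanged ones.

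If the difference persists, measure the interface resistance for your model. Saturate replicate fungus-free 5 cm cores at your packing density, half with mesh at mid-height. Dry them from the top, weighing twice daily, with tensiometers 1.25 cm above and below mid-height. A larger potential difference with mesh at similar flux indicates a barrier.

Keep these uninoculated controls in every run, and predict cylinder moisture from each pot's outside moisture, with and without mesh. Controls should match the mesh prediction. Hyphae may simply bridge the barrier, so only drying beyond the no-mesh prediction suggests they would add water uptake in undivided soil.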